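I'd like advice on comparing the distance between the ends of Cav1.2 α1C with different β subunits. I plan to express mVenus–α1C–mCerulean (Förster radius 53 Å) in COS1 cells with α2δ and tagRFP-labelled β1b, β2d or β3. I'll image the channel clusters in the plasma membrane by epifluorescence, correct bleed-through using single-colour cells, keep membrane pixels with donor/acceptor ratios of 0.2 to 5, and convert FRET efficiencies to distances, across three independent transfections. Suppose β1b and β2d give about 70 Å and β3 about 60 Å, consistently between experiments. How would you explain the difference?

With a Förster radius of 53 Å, 70 Å corresponds to about 16% transfer and 60 Å to about 32%. Reading this doubling as movement assumes that each mCerulean sees only its own mVenus, and that everything else cancels between isoforms.

In clusters, however, donors can also transfer to neighbouring channels. Channels are roughly 100 Å wide, but their tags sit on long cytoplasmic tails, so a neighbour's acceptor can be as close as their own. One extra acceptor at roughly 65 Å would supply the whole difference. Because β subunits influence channel trafficking and clustering, this contribution need not cancel. The ratio filter cannot remove it, since every channel carries both tags, and it would reproduce between transfections.

The tagRFP also differs in position between isoforms and accepts energy from both labels, especially mVenus. Single-colour corrections do not account for this. Halving the sensitised mVenus emission would require tagRFP within roughly 55 to 60 Å, which is possible, although a separation near 90 Å would make it negligible.

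The result therefore shows higher apparent FRET with β3, but does not establish that the ends move 10 Å closer. Different channel packing is a strong alternative, and a test is needed to distinguish them. Coexpress mVenus-only and mCerulean-only α1C with each β to measure transfer between channels, dilute the double-labelled channel with excess unlabelled α1C, and repeat with untagged β. Only a difference surviving dilution and tag removal supports a rearrangement within the channel, which could involve orientation as well as distance.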